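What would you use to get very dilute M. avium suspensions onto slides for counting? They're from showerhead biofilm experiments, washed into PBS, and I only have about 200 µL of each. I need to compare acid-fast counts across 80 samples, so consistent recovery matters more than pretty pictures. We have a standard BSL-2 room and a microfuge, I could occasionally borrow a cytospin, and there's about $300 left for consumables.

I'd dry measured drops onto PTFE-printed multiwell slides coated with poly-L-lysine. This avoids the variable losses of pelleting or cytospinning, and should fit your budget.

- Add Tween 80 to 0.05% and vortex, using low-retention plastics, since M. avium clumps and sticks.
- In the cabinet, spot duplicate 10 µL drops with 0.5% BSA onto 5 to 6 mm wells. Dry and fix at 65 to 75°C for two hours.
- Heat-fixed BSA washes off easily, so try setting it with at least four hours under the closed cabinet's UV-C lamp. Rinse gently when staining.
- Use auramine if you have fluorescence, otherwise ZN. Count whole wells, because cells collect at the rim.

First check recovery with a known dilution series, with and without UV, which can weaken acid-fast staining and is unproven for sparse, washed cells. Then include a reference suspension and blank in every batch. If you see fewer than about 20 cells per well, filter 150 µL onto a small area of 0.2 µm black polycarbonate membrane and use auramine, pricing the membranes first.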